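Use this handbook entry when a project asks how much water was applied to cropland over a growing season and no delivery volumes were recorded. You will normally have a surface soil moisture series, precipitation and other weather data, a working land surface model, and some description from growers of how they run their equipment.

1. Obtain the watering hours and days, and use them in every simulation. Concentrated applications can leave modeled soil wetter overall than continuous ones, so a flat rate can exaggerate morning irrigation by roughly 50%. If timing is unknown, report results across plausible schedules.
2. Compare schedules at equal water, because evidence from other labs is mixed. Vary the total to find S = Δmoisture/Δirrigation, then divide the between-schedule moisture gap at observation times by S to estimate the error. Just 0.01 cm³/cm³ can mean 20% or more.
3. Examine offsets on comparable unirrigated ground, since they can mimic irrigation. Avoid rescaling to an unirrigated climatology, which erases the signal.
4. Sample about 100 amounts per 16–24 day window. Initial moisture tends to dominate below 10 days, and ranges skewed upward turn noise into overestimates.
5. Calculate weights as exp(−Σ(observed − simulated)²/(2σ²)), using the observation error standard deviation σ, so closer runs count more. Normalize, subtract precipitation from the weighted mean input, and resample states to carry moisture forward.
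6. Verify seasonal totals against synthetic truths with matched and mismatched schedules, because high correlation cannot rule out bias.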